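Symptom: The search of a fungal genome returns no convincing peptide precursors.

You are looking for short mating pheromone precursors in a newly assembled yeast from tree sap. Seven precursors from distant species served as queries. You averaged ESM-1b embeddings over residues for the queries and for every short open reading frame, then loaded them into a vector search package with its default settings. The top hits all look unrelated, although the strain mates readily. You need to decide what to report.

**Likely cause:** Check whether the package uses cosine similarity or normalizes its input. At genome scale, cosine can push a genuine, divergent relative off every query's shortlist, so adding queries is no cure. One untested explanation is that it ignores informative differences in vector length.

**Remedy:** Reload the original, unscaled vectors, and regenerate them if only normalized copies were saved. For query q and candidate x, calculate Manhattan distance, Σ|qᵢ − xᵢ|, or Euclidean distance, √Σ(qᵢ − xᵢ)², and list the smallest values first. Merely selecting Euclidean on unit-normalized vectors will return the same order as cosine. Examine candidates that come first or second for several queries and stand apart from the remainder, allowing for false positives.

**Verification:** This advice rests on limited work with bacterial microcins, and other laboratories have had mixed outcomes. For yeast peptides, let a control select the metric. Add the known precursors to the full genomic background and require them to recover one another within five ranks, with self-matches removed. A small test set can make a failing metric look sound. Withhold "not detected" until your exact pipeline passes.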